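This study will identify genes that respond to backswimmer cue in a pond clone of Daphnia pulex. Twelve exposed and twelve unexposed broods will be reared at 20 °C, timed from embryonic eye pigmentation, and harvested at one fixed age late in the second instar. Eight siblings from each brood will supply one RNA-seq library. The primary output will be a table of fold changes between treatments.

Because same-aged broods can differ in molt phase enough to mimic or swamp a cue response, we will match phase before testing. The premolt markers kkv and nvd1, overlaid on an expression PCA, will define sub-stages. We will tabulate these against treatment and compare only within those containing replicates of both groups. The first principal component of the markers' variance-stabilized counts will supply the phase term in a likelihood-ratio test of `~ phase + treatment` against `~ phase`. Without overlapping scores, we will report treatment and phase as inseparable.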